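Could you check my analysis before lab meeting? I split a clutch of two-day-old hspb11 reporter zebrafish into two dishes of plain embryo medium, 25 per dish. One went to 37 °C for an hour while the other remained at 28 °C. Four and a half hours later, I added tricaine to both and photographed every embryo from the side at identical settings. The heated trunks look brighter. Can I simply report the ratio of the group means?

Yes, that ratio is the right summary. This assay gives false negatives when embryos are anesthetized while being warmed, because the reporter seems to respond to the muscle activity that heat provokes. Yours spent that hour in plain medium and met tricaine only for photography, after the reporter had been made. You can analyze the images you have.

1. Outline the same trunk region in each embryo. There is no need to separate muscle from notochord.
2. Check that no pixels are saturated, and subtract the background from each image.
3. Take one mean intensity per embryo, and average those values for each dish.
4. Report the heated average divided by the control average, alongside a plot of the individual embryos so that people can see the spread.

A ratio above one, with a difference that stands out from control variability, supports induction under your conditions. Describe it as the response to one hour at 37 °C, give the age and imaging time, and mention that it comes from a single clutch.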